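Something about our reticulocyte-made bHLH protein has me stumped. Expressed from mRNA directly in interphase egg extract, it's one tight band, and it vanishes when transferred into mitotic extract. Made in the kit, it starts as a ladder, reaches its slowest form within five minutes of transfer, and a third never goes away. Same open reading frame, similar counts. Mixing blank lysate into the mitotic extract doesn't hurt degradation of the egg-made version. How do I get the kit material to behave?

Try dephosphorylating the kit material before it sees mitotic extract. My best bet is that reticulocyte kinases have already phosphorylated it, producing the ladder. If intermediate phosphorylation triggers destruction but hyperphosphorylation protects, that head start lets more molecules reach the slowest form and escape. Your egg-made protein has had time with interphase phosphatases and binding partners, and your blank lysate control argues against a soluble inhibitor.

Treat an aliquot with alkaline phosphatase on agarose beads for 30 minutes at 37°C, alongside a plain-bead mock, titrating until the ladder collapses to its fastest band. Soluble phosphatase would carry over and disturb the extract. Pass treated, mock and untreated portions through desalting spin columns (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove any beads, and keep the lysate fraction constant. Not every protein behaves this way, but if treated material reaches the top band later and degrades more completely, you have both cause and fix. Collapse alone only explains the ladder.

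Alternatively, let interphase extract remove the phosphates. Dilute the translation into five to ten volumes with 100 µg/ml cycloheximide, leave it for 30 to 60 minutes at 21°C, then transfer as usual.

The next candidate is a misfolded or aggregated fraction, which kinases could still reach even if the degradation machinery cannot. Spin the translation at 100,000 g for 20 minutes and assay the supernatant. If that helps, translate for just 45 to 60 minutes at 25°C and use it fresh. Third, if this is a coupled kit, the protein may be bound to template DNA, and DNA binding can protect bHLH proteins. A blank without plasmid would miss that. Treat with DNase I, or translate the same mRNA you use in egg extract in a translation-only lysate.

Run untreated, mock, phosphatase-treated, preincubated, spun and DNase-treated samples from one translation together, with egg-made protein as the standard. Sample at 0, 5, 15, 30, 60 and 90 minutes and quantify the whole ladder, since bands merging can disguise loss.

If nothing removes the plateau, use egg-made protein for the kinetics, as it is the more physiological substrate. Kit material can still serve for rough comparisons if you fit a plateau and report the resistant fraction separately.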